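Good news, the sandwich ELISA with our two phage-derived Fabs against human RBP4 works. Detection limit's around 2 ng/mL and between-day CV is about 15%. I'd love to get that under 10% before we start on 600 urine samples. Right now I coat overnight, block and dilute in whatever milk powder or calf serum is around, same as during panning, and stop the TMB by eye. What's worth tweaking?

Standardise the blocker and diluent first, then time the TMB. Those two changes have a good chance of getting you under 10%.

Milk and serum vary between lots, and both can contribute bovine RBP4, which closely resembles the human protein. Your Fabs may bind it even though they were panned in those blockers. Serum also contains transthyretin, which binds RBP4 and could mask an epitope. Try 1% purified BSA in PBS, adding 0.05% Tween 20 for the diluent, or purified casein if background rises. Compare standard curves and blanks once, then buy one lot for the whole study. If you keep milk or serum, first test each Fab against purified bovine RBP4.

Bring the TMB to room temperature, develop in the dark for a fixed time, usually 10 to 15 minutes, and add acid in the same order and at the same pace. Aim for a top standard near OD 2. Overnight coating is fine at 4 °C with a fixed Fab concentration.

Freeze single-use aliquots of standard and of low, medium and high urine pools. Run them in duplicate on every plate with a four-parameter fit, and check the CV over five days before starting. If duplicates disagree, look at pipetting and washing. If whole plates shift, suspect standard preparation or temperature.

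Finally, check dilution linearity and spike recovery (80 to 120%) in several urines, starting around 1:10. Tubular damage can raise RBP4 enormously, so a second, much higher dilution will save repeats. Randomise study groups across plates.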